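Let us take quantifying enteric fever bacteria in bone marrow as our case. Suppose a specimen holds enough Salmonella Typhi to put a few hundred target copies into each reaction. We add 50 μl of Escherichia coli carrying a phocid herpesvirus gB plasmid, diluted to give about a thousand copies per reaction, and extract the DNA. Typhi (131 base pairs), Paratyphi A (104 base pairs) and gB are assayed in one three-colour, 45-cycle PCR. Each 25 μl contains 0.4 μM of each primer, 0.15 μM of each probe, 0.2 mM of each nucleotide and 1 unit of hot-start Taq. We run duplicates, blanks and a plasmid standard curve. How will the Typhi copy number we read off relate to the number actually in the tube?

We are reading a marrow extract against clean plasmid, so we are assuming that both amplify with similar efficiency and that each target behaves independently until it crosses threshold.

Let's start with independence, since the control could compete for reagents. We have about a thousand control copies against a few hundred Typhi copies, a lead of only one or two cycles. Each primer supplies 10 pmol, so even a completed control reaction, assuming a product of roughly 100 base pairs, consumes about 2 nmol of our 20 nmol of nucleotides. The targets have separate primers and probes, and both cross threshold well before that point. Polymerase becomes limiting as products approach the plateau, which might lower the final fluorescence but should barely move the threshold cycle. We would worry if the control led by something like a hundredfold to a thousandfold, and here it leads by about threefold.

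Now let's ask what marrow has that our standards lack. It brings haem, abundant human DNA and possibly heparin. Extraction normally removes most haem, and specific primers and probes tolerate considerable background DNA. Residual inhibition would have to delay us by about one cycle to halve the estimate, and more than three to cut it tenfold. A substantial delay would also show in gB, compared with the same spike extracted without marrow, so we have a suitable check built in. At a few hundred copies, sampling noise is only around 5 to 7%.

With gB appearing where expected, we should read approximately the true Typhi copy number, a few hundred, within ordinary qPCR and calibration error of roughly twofold. The internal control should neither mask it nor appreciably lower it. That figure describes copies in the reaction, and converting it to copies per ml of marrow also requires the volumes and extraction recovery.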